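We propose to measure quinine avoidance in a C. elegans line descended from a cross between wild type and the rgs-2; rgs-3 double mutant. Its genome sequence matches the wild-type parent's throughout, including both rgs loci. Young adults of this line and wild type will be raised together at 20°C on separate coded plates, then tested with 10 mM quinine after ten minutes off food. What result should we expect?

Reviewers usually ask about scorer bias, but the coded plates take care of that.

I paused instead over an unfamiliar line being scored once, on the standard strain's timetable. Where one group takes longer to become responsive, such a design reports its lateness as a defect. Worms lacking these RGS signaling inhibitors are a case in point: they avoid 10 mM quinine poorly at ten minutes, yet respond normally by 30 if one gene is missing, or about 60 if both are.

For that to happen here, something would have to make this line slower than its control. It has inherited neither mutation, shares the control's background, and will match it in age and rearing.

I expect both groups to avoid the quinine strongly and about equally. Proceed with the single time point, including buffer drops and scoring reversals within four seconds in at least 40 animals per condition over three days.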